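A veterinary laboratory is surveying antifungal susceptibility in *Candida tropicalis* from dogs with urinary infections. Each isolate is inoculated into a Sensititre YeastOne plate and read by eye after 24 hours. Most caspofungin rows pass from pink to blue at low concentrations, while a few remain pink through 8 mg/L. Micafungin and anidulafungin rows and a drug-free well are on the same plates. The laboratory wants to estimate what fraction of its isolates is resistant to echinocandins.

Consider what produces the color. Let N(c) be the amount of yeast at drug concentration c, and let a(c) be its metabolic activity per unit amount. The dye converted over time t is roughly proportional to N(c) × a(c) × t, using averages over the incubation. A well looks pink once this product passes a threshold.

The MIC concerns a different quantity, the relative growth G(c) = N(c)/N(0). Color tracks it only if inhibition pulls dye conversion below the threshold. If inhibited cells remain active enough, a well with G well under 0.5 looks as pink as one with G near 1. A fully pink row is therefore compatible with either inhibition or resistance, and counting all such rows as resistant can inflate the estimate.

This happens with caspofungin in wild-type *Candida auris*, and the procedure for that species follows from the argument:

1. Where the row changes color, the dye is informative. Take the first purple or blue well and disregard pink above it.
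2. Where it stays pink, estimate G directly by comparing well bottoms with the control in a magnifying mirror. The MIC is the lowest c at which G is about 0.5 or less. Note the endpoint, and report off-scale only if no well qualifies.
3. Obtain separate evidence from micafungin and anidulafungin, keeping their color endpoints because growth reading misses more resistance. In *C. auris*, either MIC above 0.25 mg/L prompts *FKS1* sequencing.

These adjustments are untested in *C. tropicalis*, so apply that species' own interpretive criteria and treat the off-label growth readings as provisional. To check them, have two blinded readers score both endpoints on sequenced mutants and wild types, including the fully pink isolates. Run reference microdilution from the same suspensions, and compare errors in both directions against reference and genotype. List the disputed isolates as unresolved until that is done.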